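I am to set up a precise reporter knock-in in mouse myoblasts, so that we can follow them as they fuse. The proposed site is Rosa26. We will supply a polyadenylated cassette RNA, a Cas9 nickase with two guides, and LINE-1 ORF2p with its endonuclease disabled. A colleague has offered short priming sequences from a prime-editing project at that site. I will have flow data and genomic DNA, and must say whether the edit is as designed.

I cannot answer that from the flow data, since an expressing cassette can have damaged ends. In HEK293T cells at AAVS1, prime-editing lengths of 13 and 17 nt put indels in around half the reads from the first-strand junction, sorted or not, while sparing the other almost entirely. Making both primer binding sites 30 nt brings that junction to about 80% clean at similar efficiency. At 50 nt, efficiency falls.

So I will draw up 30 nt sites instead of borrowing the short ones. Whether myoblasts or Rosa26 gain as much is unknown, which makes my own sequencing the deciding evidence.

For each independently edited, sorted pool, I will sequence two separate junction amplicons and calculate their indel-free fractions. I will keep off-size products during both gel extraction and analysis, and match frequent errors against the full RNA, counting gains and losses separately. Spanning long reads will check the cassette itself.

Lingering errors would send me to new guides, with no guarantee, and to rechecking both ends. Fusion experiments start once both junctions and the insertion rate are acceptable.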